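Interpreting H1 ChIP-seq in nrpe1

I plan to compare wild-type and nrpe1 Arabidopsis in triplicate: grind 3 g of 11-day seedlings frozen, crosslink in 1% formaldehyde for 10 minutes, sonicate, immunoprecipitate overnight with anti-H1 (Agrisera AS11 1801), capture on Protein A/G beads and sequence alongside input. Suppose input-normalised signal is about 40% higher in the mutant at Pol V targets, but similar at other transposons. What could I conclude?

The natural reading is that Pol V normally limits H1 occupancy at its targets, so H1 accumulates there when NRPE1 is lost.

A difference in immunoprecipitation efficiency or library scaling could also raise the mutant's signal. However, that should shift the other transposons too, and they are unchanged within the same libraries. Loss of RNA-directed DNA methylation might alter how the target chromatin fragments, but each genotype's own input largely accounts for that. Antibody background is an unlikely source as well, because both genotypes get the same antibody and the background would have to rise specifically at Pol V targets in the mutant.

Provided the increase is consistent across the triplicates, the reading holds. You can conclude that losing Pol V raises relative H1 occupancy by about 40% at its target loci, without a general increase across transposons. The Pol V pathway therefore antagonises H1 association at these sites, whether through transcription itself or through the methylation and chromatin changes that follow it.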